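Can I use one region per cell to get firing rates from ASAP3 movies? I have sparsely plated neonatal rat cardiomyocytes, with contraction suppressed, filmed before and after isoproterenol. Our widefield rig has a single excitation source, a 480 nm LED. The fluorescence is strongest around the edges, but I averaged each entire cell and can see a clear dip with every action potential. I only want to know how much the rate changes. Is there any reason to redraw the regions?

Your regions are fine. Whole-cell averaging causes trouble when people estimate absolute voltage from F480/F400, because sensor hidden in internal compartments adds 400 nm signal and makes cells seem too depolarized. They need to measure just the membrane outlined at 480 nm. You excite only at 480 nm and count events, so that error cannot enter. Steady interior fluorescence may shrink the fractional dips, but it won't change their timing. Skip the first second for photoswitching, keep other cells' membranes outside each region, and divide the number of dips by the time analyzed.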